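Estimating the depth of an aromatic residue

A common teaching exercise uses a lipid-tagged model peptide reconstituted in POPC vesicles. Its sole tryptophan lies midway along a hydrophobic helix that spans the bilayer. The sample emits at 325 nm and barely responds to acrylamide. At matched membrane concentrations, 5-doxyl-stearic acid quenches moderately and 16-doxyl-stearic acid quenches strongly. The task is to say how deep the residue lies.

Strong 16-doxyl quenching can deceive when a peptide dangles from a lipid anchor and 5-doxyl has no effect, probably because the deeper label rises to the surface. This tryptophan, however, belongs to a membrane-spanning helix, and it behaves as a buried residue should, responding to both probes. The ordinary comparison is valid.

For each probe, calculate I₀/I − 1, where I₀ and I are the intensities before and after addition. Assign the residue to the region of the probe with the larger value. Here that places it near the bilayer center.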